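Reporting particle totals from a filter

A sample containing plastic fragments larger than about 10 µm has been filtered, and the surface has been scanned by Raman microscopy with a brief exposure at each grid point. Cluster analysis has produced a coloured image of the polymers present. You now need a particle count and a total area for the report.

Totals read straight from this image will probably be low, because weak edge spectra go unassigned and whole fragments disappear. You might lose half the count and two thirds of the area.

Count and size particles on a darkfield photograph instead, validating the outlines against hand-marked images. Identify each with one central spectrum of about 20 s, then total the confirmed plastics.

Experience varies among laboratories, so apply no fixed correction. Check your own recovery by dividing the mapped area by the optical area of confirmed particles.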